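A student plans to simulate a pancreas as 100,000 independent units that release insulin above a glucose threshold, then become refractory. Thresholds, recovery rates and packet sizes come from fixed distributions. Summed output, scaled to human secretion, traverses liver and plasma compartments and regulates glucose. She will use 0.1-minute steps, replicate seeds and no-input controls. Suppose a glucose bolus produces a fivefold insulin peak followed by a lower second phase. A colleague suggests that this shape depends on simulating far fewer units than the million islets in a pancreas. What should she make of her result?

The thing to ask is what differs between 100,000 units and a million once both are scaled to the same secretion. Each of your units stands in for ten, but the distributions are identical. Because the units respond independently to a shared glucose level, the expected fraction firing is also identical, so unit number cancels from the mean output.

Sampling noise does not cancel, and yours is about three times larger. It is still small: roughly 0.3% for a population average when the spread equals the mean, and about 3% for a step in which 1,000 units fire. The plasma compartment smooths this further before it feeds back on glucose. To create a fivefold peak, a handful of units would have to dominate secretion, which requires an extremely heavy-tailed packet distribution and would show up as disagreement between seeds.

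You can take the biphasic shape as a real property of your model. The bolus recruits many ready units at once, they become refractory together, and their staggered recovery sustains a lower second phase. A million units should give the same curve with less jitter, as one run with packets scaled down tenfold would show your colleague.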